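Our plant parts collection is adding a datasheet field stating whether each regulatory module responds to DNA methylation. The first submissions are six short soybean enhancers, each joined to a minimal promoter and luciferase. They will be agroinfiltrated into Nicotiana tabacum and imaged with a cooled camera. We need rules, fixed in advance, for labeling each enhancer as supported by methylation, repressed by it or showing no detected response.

Challenge every enhancer with the demethylase fusion dCas9-TET1 before assigning a label. Tobacco may methylate the delivered DNA unaided, and a screen that only adds methylation could then mislabel responsive parts. This concern rests on sparse, indirect evidence from N. benthamiana, so we will check our own reporters by bisulfite sequencing under scrambled and targeting guides.

Each enhancer gets separate infiltrations for a middle guide and both edge guides, because edits may stay near the binding site. Effectors are active and dead TET1, active and dead methyltransferase, and dCas9 only. The minimal promoter and a methylation-independent module serve as unresponsive controls.

The score is log[(targeting/scrambled, active enzyme) ÷ (targeting/scrambled, dead enzyme)], calculated within leaves and tested against zero across plants.

A reliably negative TET1 score earns "supported", and a positive one earns "repressed". Methyltransferase scores are read oppositely. Changes matched by inactive effectors are flagged as binding effects. "No detected response" requires a verified methylation change, and other nulls are entered as "undetermined". Enhancers saturated at baseline go to methylation-free budding yeast for addition tests, where a negative cannot establish insensitivity in plants.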